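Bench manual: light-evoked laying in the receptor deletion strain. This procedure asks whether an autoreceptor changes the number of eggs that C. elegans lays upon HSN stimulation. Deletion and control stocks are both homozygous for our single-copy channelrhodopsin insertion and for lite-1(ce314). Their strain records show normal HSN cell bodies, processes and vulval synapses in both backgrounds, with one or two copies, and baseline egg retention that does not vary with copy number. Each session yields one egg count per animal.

1. Read the strain records before setting up. Some insertions, notably wzIs30, disturb HSN development in a share of homozygotes, and a mutant may suffer more than its control. In that case one assays heterozygotes from a cross. Our insertion has been examined at both doses in both backgrounds and causes no such defect, so use the homozygous stocks directly.
2. Pick late L4 hermaphrodites from healthy plates of each stock. Matching their ages keeps egg supply comparable, and matings would add work without removing any bias.
3. Hold them on all-trans retinal for 24 hours, because channelrhodopsin needs this cofactor. Keep a parallel set without retinal to reveal any response to the light itself.
4. Illuminate about 20 animals per group for 60 seconds each, alternating genotypes so that drift during the session affects both equally.
5. Record egg number, time to the first egg and the fraction that never respond, since a mean can hide different patterns.
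6. Compare the genotypes directly. A reproducible difference can be read as an effect of the deletion on evoked laying.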